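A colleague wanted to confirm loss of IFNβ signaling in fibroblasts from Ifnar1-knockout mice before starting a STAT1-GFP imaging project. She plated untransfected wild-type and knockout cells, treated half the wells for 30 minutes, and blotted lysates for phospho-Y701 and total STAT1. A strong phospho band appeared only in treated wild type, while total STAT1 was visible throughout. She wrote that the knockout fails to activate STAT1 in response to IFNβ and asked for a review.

Most people would start by comparing treated and untreated lanes within each genotype, and that is the right approach here. The comparison can mislead when STAT1 is transiently overexpressed, because in some systems the excess protein becomes phosphorylated without receptor signaling. That background can flatten induction and disguise a defective line. Her cells were untransfected, however, so all the STAT1 on the membrane is endogenous. She can finish the analysis in the ordinary way.

First, she should choose unsaturated exposures and confirm that the phospho band runs at the position of STAT1. A saturated band would make the response look smaller than it is.

Second, she should measure the phospho-Y701 and total STAT1 bands, subtract local membrane background, and divide phospho by total in each lane. This matters because resting STAT1 abundance can be lower in cells lacking the receptor.

Third, she should divide the treated ratio by the untreated ratio for each genotype wherever both are measurable. A responsive line gives a value well above one, and an unresponsive line stays near one. Where the untreated band is undetectable, as it is here, dividing by it would mostly reflect noise. She should then show the normalized signals and mark the blank lanes as below detection.

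Fourth, she should repeat the experiment with independent cultures, keeping both genotypes on the same membrane and using the same interferon preparation. The treated wild-type lane shows that the cytokine and phospho antibody worked, while total STAT1 in the knockout shows that there was protein available to phosphorylate.

Her conclusion stands: the knockout has no detectable STAT1 Y701 response to IFNβ under these conditions. Plasmid titrations and empty-vector wells would add nothing to this experiment, and she can prepare the figure once the usual repeats are complete.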